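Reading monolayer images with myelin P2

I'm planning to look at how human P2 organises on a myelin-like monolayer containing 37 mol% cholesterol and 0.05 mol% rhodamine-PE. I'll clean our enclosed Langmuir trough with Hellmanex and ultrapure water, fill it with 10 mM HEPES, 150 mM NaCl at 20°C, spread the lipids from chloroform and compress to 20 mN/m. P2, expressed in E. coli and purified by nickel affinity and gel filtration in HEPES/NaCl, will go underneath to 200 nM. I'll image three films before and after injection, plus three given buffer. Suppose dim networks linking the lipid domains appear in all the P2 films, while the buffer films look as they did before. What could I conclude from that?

Let's put rough amounts on the board, assuming a 100 mL trough with 100 cm² of film. At about 0.5 nm² per lipid, we have around 30 nmol of lipid against 20 nmol of P2. With a footprint near 15 nm², about 1 nmol of protein would cover the surface, so it will not run out. Diffusion alone delivers that much in roughly an hour, and partial coverage comes sooner. P2 is strongly basic and binds myelin-like lipids, so there is enough to reorganise the film.

Could a surfactant displace the dye instead? To occupy a tenth of the surface, we would need several nanomoles. Hellmanex residue could in principle supply that, but it would also affect the buffer films, as would oxidation or the disturbance of injection. Those films stay unchanged. A contaminant would therefore have to arrive with the protein, and gel filtration into detergent-free buffer removes free small molecules well. P2 can carry a bound fatty acid, but even a full protein layer unloading completely would add only about 1% to the film area. We would need repeated, efficient unloading to build extensive networks, which is less likely than a direct effect of bound P2.

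We should also ask what dimness measures. At 0.05 mol%, the probe should barely perturb the film or self-quench, but it reports only on itself. A dim strand could contain clustered protein, ordered lipid that excludes the dye, or both. That limits our description of the strands without undermining the comparison.

We can reasonably conclude that P2 associates with the monolayer and reorganises it into dim networks linking the domains under these conditions. P2-rich protein–lipid assemblies are a plausible interpretation, and a small fraction of P2 labelled in a second colour would show whether the protein itself lies along them.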